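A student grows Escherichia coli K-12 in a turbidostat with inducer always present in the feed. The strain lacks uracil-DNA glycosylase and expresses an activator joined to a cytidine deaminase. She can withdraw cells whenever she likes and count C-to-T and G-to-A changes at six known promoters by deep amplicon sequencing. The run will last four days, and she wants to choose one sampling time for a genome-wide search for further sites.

These read counts arise from two processes: the enzyme edits DNA near bound sites, and the resulting lineages compete to stay in the vessel.

**1. Should the last sample contain the most editing?**

It need not. The curve 1 − exp(−kt) assumes that edited and unedited cells grow equally well. Editing can instead reach a maximum after roughly a day and then decrease under constant induction. Selection is the probable explanation, though it has not been proved.

**2. Would a fall at all six promoters show that the construct had failed?**

No. Even harmless edits become rarer if their carriers have costly edits elsewhere. Without new editing, a fractional growth deficit s multiplies the odds of being edited by 2^(−sg) over g generations, so a 10% deficit halves the odds in ten generations.

**3. How should she choose her sample?**

She should bank cells at 6, 12, 24, 36, 48 and 96 hours, track the most edited base in each amplicon, and sequence genomes from the time when those values are highest. Continuous growth may shift the optimum, so she should measure it in this vessel.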